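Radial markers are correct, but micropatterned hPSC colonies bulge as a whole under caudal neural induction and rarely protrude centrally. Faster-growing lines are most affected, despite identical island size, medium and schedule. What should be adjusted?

Lower the seeding density for each fast line first, so that induction starts before the islands fill. Those lines are probably confluent by then, and full colonies tend to thicken as a whole instead of protruding centrally. Correct radial markers suggest the signaling is broadly right, but they usually appear in overly dense colonies too.

I would make the adjustments in this order.

- Seed at 50%, 75% and 100% of your current density, alongside a line that protrudes well. Aim for islands at least half covered but still showing bare matrix at induction. The best coverage isn't well defined, so find it for each line.
- If lower seeding leaves many islands empty, keep the density and induce 12 to 24 hours earlier, going by coverage.
- Standardize rinse timing and ROCK inhibitor exposure. Both affect how many cells remain, and prolonged inhibition also weakens the contractility that shapes the colony.
- If subconfluent islands still give domes, titrate CHIR, or your Wnt agonist, about 25% either way, since lines differ in sensitivity. Try another island diameter last.

To tell these apart, fix a sister well at induction, measure coverage and count nuclei per island in a DAPI z-stack. If lines protrude equally at equal coverage and counts, crowding was the cause, and those values become your target. Score the fraction protruding from side views, as domes and nubs can look alike from above.

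If a line has sped up over passages, test for a 20q11.21 gain, which routine karyotyping often misses, or return to an earlier vial.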